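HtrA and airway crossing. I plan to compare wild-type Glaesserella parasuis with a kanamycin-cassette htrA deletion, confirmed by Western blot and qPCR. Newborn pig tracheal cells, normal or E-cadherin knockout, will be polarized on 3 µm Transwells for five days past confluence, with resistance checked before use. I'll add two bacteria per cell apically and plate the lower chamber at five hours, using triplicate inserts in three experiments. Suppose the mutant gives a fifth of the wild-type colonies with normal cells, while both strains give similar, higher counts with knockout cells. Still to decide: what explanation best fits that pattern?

Each colony comes from a bacterium that survived apically, crossed the cells and filter, perhaps divided, and then grew on the plate. Could the mutant simply multiply less? A fivefold gap needs about 2.3 fewer doublings in five hours, which is conceivable for a stress-sensitive strain. But poorer growth or plating should also lower its counts with knockout cells, and they match wild type. A shared growth ceiling could hide that, though it is unlikely after five hours from this small inoculum.

Could the mutant be left behind, stuck to cells or killed inside them? General losses should again appear in both monolayers. However, a leaky knockout could bypass any step needed only for crossing an intact barrier, so I can't infer direct cleavage from the rescue. The resistance readings will show how leaky it is.

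My best explanation is that HtrA helps the bacteria cross between cells by overcoming E-cadherin-dependent junctions, and becomes dispensable when those junctions are gone. A general growth defect fits poorly. E-cadherin cleavage is the likeliest mechanism, which I'd confirm by looking for shed fragments with wild type, mutant and a complemented strain.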